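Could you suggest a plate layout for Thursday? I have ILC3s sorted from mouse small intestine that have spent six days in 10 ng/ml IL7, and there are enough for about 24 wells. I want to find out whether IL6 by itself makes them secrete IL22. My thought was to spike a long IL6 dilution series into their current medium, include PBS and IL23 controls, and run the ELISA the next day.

Trade the long series for an IL7-free arm. IL7 may boost IL6-driven secretion without raising your PBS baseline, so subtraction cannot remove its contribution.

Wash thoroughly into IL7-free medium. Run PBS, 10 ng/ml IL6 and 10 ng/ml IL23, each with and without IL7, in quadruplicate. Calculate IL6 minus PBS within each arm. The IL7-free difference answers your question, and a reproducibly larger difference with IL7 suggests synergy, which remains only a possibility in ILC3s.

Recalculate per viable cell and confirm that IL23 still works without IL7, since dying cells can produce the same pattern.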